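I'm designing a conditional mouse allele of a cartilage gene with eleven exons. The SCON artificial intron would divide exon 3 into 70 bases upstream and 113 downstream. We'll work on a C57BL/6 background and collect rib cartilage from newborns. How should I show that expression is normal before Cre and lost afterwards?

Your design places a new splice donor upstream of existing acceptors. Whenever a donor has that choice, some transcripts may lose the intervening sequence while remaining normal everywhere else.

Here SCON's donor could join exon 4 and drop the 113 bases, from some messages before Cre and essentially all afterwards. A distant assay would then overstate intact message in both cases. Experience varies among labs, and how often this happens is unknown, so check your allele directly.

Losing 113 bases shifts the frame, as you want, but confirm that an early stop follows. Then compare wild types with unrecombined and recombined homozygotes using two qPCR assays, one from the 113-base portion into exon 4 and one far downstream. Relative to wild type, a lower value at the first supports skipping. Before Cre, that suggests partial impairment, so phenotype both wild-type and Cre-negative controls. After Cre, lingering distant signal is compatible with a null if the 113-base portion is gone. Confirm protein loss if you can.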